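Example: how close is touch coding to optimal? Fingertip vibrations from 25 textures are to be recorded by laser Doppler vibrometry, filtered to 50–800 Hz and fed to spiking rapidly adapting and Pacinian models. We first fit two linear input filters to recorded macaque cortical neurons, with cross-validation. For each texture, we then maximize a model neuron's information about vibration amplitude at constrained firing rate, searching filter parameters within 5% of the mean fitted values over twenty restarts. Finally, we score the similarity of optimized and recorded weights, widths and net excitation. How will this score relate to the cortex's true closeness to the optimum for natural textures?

I'll start with what the optimizer is allowed to return. Every parameter must stay within 5% of the mean fitted to the recorded neurons, and the result is then compared with those same recordings. If the true optimum has a filter 2% wider than the cortical mean, the search can find it. If the optimum is three times wider, the search stops at about 1.05 times the mean. Both cases score as an excellent match.

For this restriction to be harmless, the optimum would already have to lie inside that narrow box, which is the very claim being tested. Twenty restarts only explore the same box more thoroughly, and cross-validation supports the original fits without making the comparison independent. Net excitation could shift by more than 5% if it is a small difference between opposing lobes, but it is still derived from parameters tied to the data.

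I also wonder whether the shared modelling would give similar filters for any stimulus. The afferent models and band-pass filtering could impose some common structure, although I can't tell how much. Here the bounds settle the matter anyway: white noise or spectrally altered textures would yield almost the same filters, so agreement cannot be credited to natural texture statistics.

I expect a high score almost regardless of how close cortex is to optimal, with the shortfall mostly reflecting how individual neurons scatter around their mean. It will overstate any closeness that is lacking and cannot confirm any that is real. I would rerun the optimization with broad physiological bounds and starting points independent of the fits, then compare the information carried by recorded, optimized and random filters at the same firing rate. Repeating that with non-natural stimuli would test whether the match is specific to textures. In the current search, parameters piling up at the bounds would signal that better solutions lie outside.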